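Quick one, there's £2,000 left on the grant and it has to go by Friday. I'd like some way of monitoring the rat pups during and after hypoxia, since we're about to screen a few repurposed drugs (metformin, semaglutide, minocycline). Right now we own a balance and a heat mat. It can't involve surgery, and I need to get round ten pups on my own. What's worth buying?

I'd spend it on temperature and blood glucose. A drug that cools pups can look neuroprotective, and semaglutide or metformin could lower glucose, which worsens brain injury and may hide protection. Semaglutide can cause rapid, prolonged hypoglycaemia in injured mouse pups, so check whether your rats do the same.

At rough prices, get a thermal camera (£500) to read all ten pups at once, and a thermocouple thermometer with fine neonatal rectal and skin probes (£500). The camera only reads surface temperature and can't see through acrylic or glass, so during hypoxia use a probe on a sentinel pup.

Add a glucometer that takes under 1 µl, with plenty of strips (£200), and a handheld lactate meter with strips (£450), since metformin could worsen hypoxic lactic acidosis. Put the remaining £350 towards a thermostat for your mat, a webcam for spotting seizures and, if the chamber lacks one, an oxygen meter. I'd skip pulse oximetry, as rodent systems generally exceed your budget and struggle with wriggling pups.

Take temperatures at baseline, straight after hypoxia, and at 1, 2, 4 and 24 hours, and check weight and milk bands daily. Limit tail pricks to before dosing and 30 minutes, 2 hours and 24 hours afterwards, within your approved blood volumes. If glucose falls, supplement it, recheck and try a lower drug dose. At two minutes per pup, a round takes twenty minutes, so number them and keep the same order, with treatments mixed.

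Ask finance today whether Friday means ordered or delivered, and check strip expiry dates before stocking up.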